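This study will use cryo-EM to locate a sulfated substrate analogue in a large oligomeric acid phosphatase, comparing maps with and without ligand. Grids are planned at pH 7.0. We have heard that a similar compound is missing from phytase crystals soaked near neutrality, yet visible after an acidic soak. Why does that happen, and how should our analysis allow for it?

The likely cause is weaker binding. Inositol hexakissulfate inhibits E. coli AppA about a hundredfold less in pH 5.5 acetate than in pH 3.0 glycine, although buffer, salt and ligand supply may also influence the soaks. Because our enzyme differs, we will first compare IC50 at grid pH and an acidic pH, at fixed substrate and matched ionic strength, correcting for competition with each pH's Km. Vacant sites will not count as proof that binding is impossible. We will vitrify at the most inhibitory pH the particles tolerate, with ample ligand and minimal salt.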